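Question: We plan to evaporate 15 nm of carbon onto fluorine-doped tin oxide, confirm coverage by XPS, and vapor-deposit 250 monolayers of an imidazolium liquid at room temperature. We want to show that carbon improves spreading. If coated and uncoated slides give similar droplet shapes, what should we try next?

Best answer: Your coating is certified dry and then used wet. A layer that holds during preparation can shift once liquid reaches it, leaving you measuring a changed surface. Immune cells lining the cavities of the embryonic mouse brain, for instance, come away during staining, so their counts read low.

If your carbon moves too, both slides could be presenting oxide to the droplets, and you might abandon a useful coating.

Ionic liquids can displace evaporated carbon despite complete coverage by XPS beforehand. On indium tin oxide, 20 nm opens by about 200 monolayers, or 100 with a short-chain triflate. Your support needs its own limit, so first examine the dosed slides by SEM at 20,000–100,000×, beside undosed references. Oxide grains between droplets, or retracted carbon, would indicate damage. Then repeat at 25, 50, 100, 150 and 200 monolayers, and compare coated with uncoated slides at a shared dose that leaves the carbon whole.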